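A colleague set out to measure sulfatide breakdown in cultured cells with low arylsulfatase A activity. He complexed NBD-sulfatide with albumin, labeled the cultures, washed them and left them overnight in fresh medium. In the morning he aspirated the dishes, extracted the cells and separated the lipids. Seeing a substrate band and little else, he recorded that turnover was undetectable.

Albumin loading followed by cell extraction is customary, but it supplies little sulfatide and discards the medium, where most fluorescent products go. He should exploit the lipid's negative charge by mixing 5 nmol, dissolved in 1.5 µL methanol, with 1.5 µL of cationic FuGENE HD for each 35 mm dish. Uptake can rise three- to fourfold, although support is limited and he should keep an albumin dish for comparison. After 6 hours of labeling, a wash and an 18-hour chase, he should extract the chase medium on C18 and measure its products by TLC.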